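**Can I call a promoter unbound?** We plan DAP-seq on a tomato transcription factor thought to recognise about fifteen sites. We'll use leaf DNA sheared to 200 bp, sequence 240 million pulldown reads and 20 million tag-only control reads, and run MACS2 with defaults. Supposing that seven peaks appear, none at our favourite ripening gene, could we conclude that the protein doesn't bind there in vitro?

**Best answer.** Your sample is twelve times the size of its reference, and software has to bridge the gap. Shrinking a dataset arithmetically need not give the result you would get by collecting less, so an absence could come from the analysis.

Here MACS2 scales the pulldown to the tag-only control. In ChIP-seq of a factor with few sites, such a lopsided run can give about half the peaks found in random subsets near the control's depth. The evidence is thin and the cause unknown, so for DAP-seq this is only a suspicion. Still, your gene could be among the missing.

Check before concluding anything. Draw five random subsets of about 24 million reads, before duplicate removal, and call each against the control at q = 0.05. If they give more peaks, set the full-library list aside. Then test completeness by calling them at p = 0.001, scaled to the larger library, and keeping peaks that consistently pass an irreproducible discovery rate of 0.01 across all pairs. If both lists lack your gene and its tracks show nothing, report "no binding detected".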